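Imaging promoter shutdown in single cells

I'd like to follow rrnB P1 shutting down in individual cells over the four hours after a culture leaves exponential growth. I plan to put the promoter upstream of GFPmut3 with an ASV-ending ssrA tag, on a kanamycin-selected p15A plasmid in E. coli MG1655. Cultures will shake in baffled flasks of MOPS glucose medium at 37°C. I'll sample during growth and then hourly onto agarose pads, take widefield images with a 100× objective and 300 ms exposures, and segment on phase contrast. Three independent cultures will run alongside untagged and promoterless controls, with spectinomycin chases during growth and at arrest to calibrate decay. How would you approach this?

Let's start with what makes a cell bright: mature GFP accumulates through synthesis and is lost through degradation and growth. At arrest, dilution stops just as synthesis falls, so a silent promoter can leave a bright cell. With an ASV half-life of very roughly one to two hours, we should expect a delayed, gradual decline even after an abrupt shutdown.

Could the decline appear without any shutdown? It could if proteolysis accelerated, while slower proteolysis in starved cells could hide a real shutdown. The spectinomycin chases address this by measuring decay in both states, and the untagged strain shows how much change occurs without tag-directed removal. Kanamycin resistance should not protect against spectinomycin. Residual maturation may briefly flatten a chase, but GFPmut3 matures quickly relative to hourly sampling.

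The fluorophore also needs oxygen and dims in acid. Baffled flasks and MOPS buffering make large effects unlikely at ordinary densities, and general quenching would appear in the untagged strain too. The promoterless strain tracks changing autofluorescence, phase contrast keeps dim cells in the analysis, and fresh samples avoid cumulative bleaching. Plasmid copy number may rise as growth slows, which limits per-copy claims but should not manufacture a shutdown.

That leaves the pad, whose composition is unspecified. This promoter responds to fresh nutrients within minutes, so a pad containing glucose could restart synthesis in starved cells. If it happened, later samples could look falsely active, especially after a wait on the microscope.

I would run the plan with one precaution: make the pads from matched, filtered spent medium and image promptly. I am fairly confident that the decay-corrected data will show the decline in reporter production. Because each sample contains different cells, we will see how the single-cell distribution shifts, with little power to time shutdown in any one cell.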